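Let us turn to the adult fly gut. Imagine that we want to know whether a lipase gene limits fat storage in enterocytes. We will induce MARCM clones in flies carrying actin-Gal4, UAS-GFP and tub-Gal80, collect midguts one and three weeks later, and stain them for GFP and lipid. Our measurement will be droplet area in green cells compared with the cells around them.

Before you measure a droplet, ask what makes a cell green. We intend it to happen when recombination produces a mutant daughter without the Gal80 gene. But the microscope shows us only GFP. If non-mutant cells also express it, averaging all green cells pulls our result toward normal.

There is a concrete reason to check. In one set of stocks with this driver and repressor, some ovarian follicle cells show apparently leaky GFP from stage 6, in fixed tissue with antibody amplification. Why they do so is unsettled. We cannot assume that the gut does the same, and an egg chamber stage tells us nothing about which gut ages are safe.

So first, breed flies that differ from your experimental animals only in lacking FLP. Count their Gal80 copies, because a second one could hide exactly what you are looking for.

Second, treat both groups alike. Yes, you heat-shock the controls too. Use the same rearing temperature, gentle dissection, antibodies and microscope settings.

Third, count green enterocytes in both groups, separately for each age and gut region. Dark controls at one week cannot vouch for three weeks.

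Fourth, make the call. Where controls are dark and experimental guts have clones, score by GFP. Where controls contain green enterocytes, color alone cannot identify your mutants. You have learned where the trouble occurs, although you have not learned its mechanism.

What if you need those samples? Mark clones independently of Gal4, for example by loss of ubiquitin-driven nuclear RFP. That brings its own hazard, since damaged ovarian cells lose both marker and other staining while often looking healthy. Take precautions here as well. Dissect gently, delay pipetting until after fixation, use 1000 µl tips, and exclude damaged patches, learning their appearance from guts that cannot form clones.

For our experiment, then, measure green cells wherever the matched controls stay dark, and change the marker or omit the samples everywhere else.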